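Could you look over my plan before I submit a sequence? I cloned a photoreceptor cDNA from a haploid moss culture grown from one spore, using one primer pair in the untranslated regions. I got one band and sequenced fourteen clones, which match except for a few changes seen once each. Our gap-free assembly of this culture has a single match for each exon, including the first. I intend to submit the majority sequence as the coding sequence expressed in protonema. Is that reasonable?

Clone counts reflect both how abundant a transcript is and how readily it amplifies. This matters when duplicated first exons give transcripts different 5′ untranslated regions, because one forward primer can then make the rarer transcript the commonest clone. Being haploid or inbred does not prevent that. For an isolate without an assembly, I would use two non-overlapping forward primers in separate reactions from the outset and resolve any conflict by sequencing the genomic locus.

Your assembly settles the matter, because it comes from this very culture and contains each exon only once. There is no duplicate first exon to compete with the one you cloned, so your plan is sound and needs no additional primer.

Align the fourteen clones and take their consensus. Treat the isolated changes as likely reverse transcription, PCR or sequencing errors. Compare the consensus with your assembly to confirm the bases and splice junctions, and check that the reading frame is open. Then submit it, naming the culture and tissue.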